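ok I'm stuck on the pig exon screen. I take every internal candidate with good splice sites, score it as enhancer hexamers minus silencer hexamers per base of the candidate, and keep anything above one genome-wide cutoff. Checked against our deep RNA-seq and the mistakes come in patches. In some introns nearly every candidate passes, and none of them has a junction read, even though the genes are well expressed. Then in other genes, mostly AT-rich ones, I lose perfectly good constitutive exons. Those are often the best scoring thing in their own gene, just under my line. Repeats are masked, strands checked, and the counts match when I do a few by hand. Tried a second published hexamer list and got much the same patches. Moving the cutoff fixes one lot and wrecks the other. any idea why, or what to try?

My best bet is that your score is tracking regional base composition. Hexamer lists are compositionally biased, so whole GC-rich or purine-rich introns can pass while AT-rich genes sink. Real exons tend to have more enhancers and fewer silencers than their flanks, while most pseudoexons don't, so I'd score that contrast.

1. Check first by scoring random intronic windows from both kinds of patch and plotting against GC and purine content. If those windows rise and fall with your candidates, background is the problem.
2. Trim 3 nt from each end of the candidate. Take 100 intronic nt on each side, skipping the 20 before and 6 after it, where splice signals bias composition. Flag exons under 46 nt or introns under 126 nt. For short introns, try pooling background across the gene.
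3. For enhancers and silencers separately, find the fraction of positions covered by any motif in the exon (De) and pooled flanks (Di). Calculate (De − Di) / max(De, Di), or zero if both are zero.
4. Choose cutoffs using your RNA-seq, starting above +0.14 for enhancers and below −0.22 for silencers. These are human values, so test on held-out pig chromosomes that both kinds of error shrink. Count candidates as negatives only in well-expressed genes.

If patches remain, fit a logistic regression with both contrasts, length, flanking GC and MaxEntScan splice site scores. Length matters because short candidates give noisy per-base scores. Ranking within each gene is a quick fallback, but it promotes something even where nothing is real.

Expect some scattered false positives regardless, since pseudoexons greatly outnumber real exons. Young or rarely included exons have weaker contrast and may still be missed.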